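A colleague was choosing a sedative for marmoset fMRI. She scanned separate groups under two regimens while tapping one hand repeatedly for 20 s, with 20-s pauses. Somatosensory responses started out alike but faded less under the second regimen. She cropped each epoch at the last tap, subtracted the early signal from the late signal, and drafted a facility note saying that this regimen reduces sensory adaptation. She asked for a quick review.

The cropping discarded the measurement this conclusion most needs. Each tap leaves a BOLD undershoot that drags down subsequent responses. A sedative that merely weakens that undershoot, perhaps through the vessels, raises the plateau while barely touching the onset. Subtraction then mislabels the change as reduced adaptation.

She should restore the pauses and scale each epoch as percent change from the four seconds preceding it, provided the signal has settled. Each animal needs an onset, plateau and offset mean. She can begin with 4–6, 12–20 and 26–30 s from the first tap, then verify marmoset timing with both regimens pooled.

After comparing those means and her difference score, she should compare plateaus among animals with similar offsets. Regressing plateau on regimen, onset and offset is a useful companion. A remaining gap, with onsets and offsets comparable by their confidence intervals, would strengthen her claim. A vanishing gap would leave it unproven, since one drug could alter both adaptation and undershoot. For now, the note should say only that sustained BOLD differs.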